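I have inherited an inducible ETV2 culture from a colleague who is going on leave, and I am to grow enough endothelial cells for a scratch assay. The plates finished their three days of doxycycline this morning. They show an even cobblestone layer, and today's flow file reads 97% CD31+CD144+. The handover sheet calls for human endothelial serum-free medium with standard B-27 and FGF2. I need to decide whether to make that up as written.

Standard B-27 contains insulin, which gives me a moment's pause. Insulin can lower purity while ETV2 is converting pluripotent cells, and that is a reason to induce a dense monolayer in plain DMEM/F12. Labs differ on this effect, so anyone starting an induction should compare media on their own clone.

These cells, however, have finished induction. Nearly all carry both endothelial markers, and their morphology agrees. The stage at which I would avoid insulin is over, and holding them in unsupplemented medium would only cost me cells that I need.

I will follow the sheet. Today I will replate on collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. In two days I will count them and repeat the routine CD31 and CD144 stain. Once there are enough, I will seed the assay wells and let them reach confluence before scratching. The B-27 already in our freezer will do.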